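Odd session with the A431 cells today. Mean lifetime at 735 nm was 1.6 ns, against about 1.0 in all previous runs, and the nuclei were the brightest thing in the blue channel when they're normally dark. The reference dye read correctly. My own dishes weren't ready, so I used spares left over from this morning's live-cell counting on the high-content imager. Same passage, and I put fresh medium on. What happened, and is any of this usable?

Those spares were almost certainly stained with Hoechst for the counting. It excites well at 735 nm, emits in the NADH band and stays bound to DNA after a medium change. That explains the bright nuclei and longer lifetime despite a correct reference.

To confirm, ask whoever ran the count or check the imager's protocol for a Hoechst or DAPI channel. Failing that, image an unstained dish at the same settings, where the nuclei should be dark again.

- The NADH lifetimes, bound fractions and redox ratios should be excluded. Masking nuclei won't reliably rescue them, because even a little stray Hoechst signal competes with weak autofluorescence.
- Any flavin data are suspect too, since Hoechst's emission extends into the green.
- Cell counts, nuclear morphology and the reference measurement are still usable, and your earlier runs are unaffected.

Repeat with dishes that have never been stained, as more washing won't clear the dye reliably. If you need counts, use brightfield or a sister dish, or stain after the lifetime imaging. With any borrowed cells, take a quick intensity frame and check for dark nuclei before committing the session.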